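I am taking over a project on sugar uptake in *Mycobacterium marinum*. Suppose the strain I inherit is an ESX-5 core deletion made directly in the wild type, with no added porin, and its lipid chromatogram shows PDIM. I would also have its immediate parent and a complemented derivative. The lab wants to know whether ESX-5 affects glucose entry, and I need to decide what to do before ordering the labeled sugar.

Finding one lipid cannot prove that an envelope is intact. ESX-5 deletions in this species are normally lethal, and permeabilizing the envelope permits them, so my survivor needs checking. In *M. tuberculosis*, thin evidence shows that PDIM-positive core mutants can stay hypersensitive to ampicillin plus clavulanic acid after complementation. For my strain, that is a risk to test.

I will verify restored PE_PGRS secretion and grow the three strains to an OD600 of 1.0. Then I will spot 5 µl of neat, 10-fold and 100-fold dilutions on triplicate 7H10 plates with and without both drugs. I will start at 30 µg/ml each, adjusting until the parent grows and a known leaky control fails.

Tolerance throughout means confirming the deletion, and sensitivity in the mutant alone implicates the gene. Sensitivity surviving complementation means a background defect. To see whether it might be a leak, I would compare ethidium bromide uptake with the parent's by flow cytometry, after 60 minutes in 20 µM at room temperature.

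I will sequence or rebuild a defective strain, and credit ESX-5 only with glucose effects that complementation reverses.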